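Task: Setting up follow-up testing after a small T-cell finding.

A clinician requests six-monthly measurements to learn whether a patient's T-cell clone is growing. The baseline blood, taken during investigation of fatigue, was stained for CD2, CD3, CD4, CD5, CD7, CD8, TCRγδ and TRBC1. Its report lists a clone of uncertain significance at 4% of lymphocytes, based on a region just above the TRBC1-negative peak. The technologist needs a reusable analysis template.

Likely difficulty: The baseline never established a clone. Low-level signal in a TRBC1-only assay is commonly spurious, including in patients with no T-cell disease. Copying that region into a template could commit someone to years of monitoring an artefact.

Remedy: Establish what there is to follow.

1. Amend the baseline to "TRBC1-dim subset, indeterminate for clonality". A clone has been neither shown nor excluded.
2. Obtain fresh blood and add TRBC2 to the same tube as TRBC1.
3. Gate candidate αβ populations on the remaining antigens, with no fewer than 200 events each.
4. Confirm two distinct isoform populations among background T cells, then compute each candidate's TRBC2:TRBC1 ratio. Restriction lies above 5.7 or below 0.18, subject to local verification.
5. Use cytoplasmic staining when surface CD3 or TRBC is faint or missing.

Outcome: If a population is restricted, build the template around its phenotype and make this measurement the new baseline. If all are polytypic, tell the clinician that flow has identified no clone to track. Laboratories lacking TRBC2 can refer the sample or use an independent clonality assay when clinically warranted.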